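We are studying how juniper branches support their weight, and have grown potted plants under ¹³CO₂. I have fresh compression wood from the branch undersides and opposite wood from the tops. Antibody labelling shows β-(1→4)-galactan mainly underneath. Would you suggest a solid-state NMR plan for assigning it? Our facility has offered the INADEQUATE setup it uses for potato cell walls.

That setup may disappoint, because even fresh compression wood can have immobile, disordered galactan. The evidence comes from one pine species, so first compare 1D cross-polarisation (CP) spectra with direct polarisation at 2 s and 20 s delays. Sharp galactan favoured at 2 s would justify direct-polarisation INADEQUATE.

If the lines remain broad, collect CP proton-driven spin diffusion spectra of both tissues with 30 ms mixing. Subtract upper-side from underside slices at 78.5 ppm (4-linked galactose C4) and 69.5 ppm (terminal C4), initially matching cellulose at 89 ppm. Assign the peaks whose positions withstand changes in scaling.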